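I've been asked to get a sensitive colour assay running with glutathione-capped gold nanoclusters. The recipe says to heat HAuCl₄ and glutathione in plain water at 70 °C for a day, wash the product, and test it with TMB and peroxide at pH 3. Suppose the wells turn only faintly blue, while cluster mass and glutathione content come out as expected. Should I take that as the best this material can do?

No, because those two checks look much the same for slow and fast clusters. My mixture would sit near pH 2 during growth, and growing it at pH 10 gives roughly 30 times the TMB activity, for reasons that aren't settled.

So I need base in the tube before it is heated. I'll combine 100 µL of 20 mM HAuCl₄, 736 µL of water, 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH, then give it 24 hours at 70 °C and 500 rpm. Neutral assay buffer would cost me activity, so I'll remake the clusters and still read at pH 3.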